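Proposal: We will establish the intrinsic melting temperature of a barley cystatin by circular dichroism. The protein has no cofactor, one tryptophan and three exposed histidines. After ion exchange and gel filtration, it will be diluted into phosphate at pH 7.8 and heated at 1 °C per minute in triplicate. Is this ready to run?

Review: The word "intrinsic" assumes that the protein carries nothing because nothing was added. Yet a substance picked up from reagents can survive purification, and anything that prefers the folded state delays unfolding. Here the exposed histidines could hold stray zinc at pH 7.8, and you would credit its contribution to the cystatin. For this protein that is only a suspicion, but agreeing triplicates cannot dismiss it.

Even a protein with no metal site can have its Tm inflated by metal, so please add a paired comparison. Keep half the stock untreated. Mix the rest, and separately the buffer, for an hour with about 50 mg/mL of washed, buffer-equilibrated Chelex. Remove the resin, recheck pH and concentration, and melt both halves identically. If Tm falls beyond replicate scatter, test whether one equivalent of zinc restores it. Report the treated value as the baseline.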